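To learn what a class of neurons does, fly geneticists silence a gene in that class using a "driver" line. VGAT-Gal4 is supposed to address GABA-releasing neurons, yet in larvae it includes the insulin-producing cells that govern growth. An effect on size could come from either group.

The difficulty is general. An experiment reports on everything its selection method captures, whatever that method is called.

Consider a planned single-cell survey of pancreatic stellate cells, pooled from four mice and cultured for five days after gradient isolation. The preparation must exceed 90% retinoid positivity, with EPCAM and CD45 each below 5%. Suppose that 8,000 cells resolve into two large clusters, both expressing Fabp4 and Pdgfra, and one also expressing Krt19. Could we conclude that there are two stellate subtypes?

The claim depends on the entry criteria having admitted only one lineage. If they admit two, the outsider will look like a new variety of the intended cell. Here the gradient and marker panel act as the driver, and the unintended passengers are mesothelial cells from the surface of the organ. They can account for about a third of a preparation that meets these standards. They also express Fabp4, Pdgfra and Krt19, so the supposed duct-like subtype may well be mesothelium.

To decide, plot Msln, Upk1b, Dpt and Ly6a, which encodes SCA1. Label any cluster that has Msln and Upk1b but lacks Dpt as mesothelial, remove it, and recluster the fibroblasts before naming subtypes. Check the proportions in a parallel culture by staining mesothelium for GPM6A and fibroblasts for SCA1. If the mesothelial share is appreciable, prepare later samples by sorting retinoid-positive, F4/80-negative, SCA1-positive cells.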